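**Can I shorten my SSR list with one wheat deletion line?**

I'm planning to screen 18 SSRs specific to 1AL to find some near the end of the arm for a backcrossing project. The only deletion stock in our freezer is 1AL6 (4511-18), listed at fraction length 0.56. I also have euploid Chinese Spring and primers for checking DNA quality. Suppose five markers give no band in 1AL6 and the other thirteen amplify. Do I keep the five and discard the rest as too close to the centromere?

**Best answer**

Keep all eighteen. 1AL6 retains some markers from the distal 0.61–1.00 bin, so discarding everything that amplifies could throw out exactly the markers you want. It lacks only part of what 1AL3 lacks, even though the breakpoint numbers say it should lack more.

For now, call the five provisionally distal, provided they work in Chinese Spring and your 1AL6 DNA passes the quality check. Write "1AL, bin unresolved" beside the thirteen.

Then request 1AL1 (0.17) and 1AL3 (0.61). When they arrive, run about ten mapped 1AL markers, mostly distal, on all three stocks, alongside your controls and a line lacking 1AL. This shows whether the losses nest in breakpoint order in your own seed, which matters because it's unsettled whether every lot behaves alike.

Bin your SSRs using the two new lines. A band in both means centromere to 0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00.

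Start the backcross work with the five, and hold the thirteen as candidates until 1AL3 or linkage mapping places them.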